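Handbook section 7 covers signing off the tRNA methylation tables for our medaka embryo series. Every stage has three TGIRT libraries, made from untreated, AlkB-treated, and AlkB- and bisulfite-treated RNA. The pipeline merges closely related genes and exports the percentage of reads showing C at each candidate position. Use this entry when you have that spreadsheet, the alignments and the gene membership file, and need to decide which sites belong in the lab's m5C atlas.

1. Flag positions where expressed members encode both C and T, especially 20, 20a and 20b. Modified U, probably acp3U, withstands AlkB and frequently reads as C, so the exported percentage can be spurious.
2. Identify members from other positions, because miscalls at the candidate imitate the C variant. Take the C-encoding share, f, from AlkB-only reads.
3. Measure e, how often U-encoding members show C without bisulfite, because it varies with conditions. Use U-only clusters if members are inseparable. Compare with untreated reads, since AlkB-resistant mismatches suggest acp3U and AlkB-sensitive ones at C suggest m3C.
4. Apply retention ≈ f·m + (1−f)·e, where m is the conversion-resistant fraction. Dividing by f alone exaggerates any uridine signal.
5. Approve only retention found in independently assigned C-encoding reads or clearly exceeding (1−f)·e. Replicate agreement is insufficient because the error repeats.
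6. Reject unconverted stem runs and 5′ trimming artefacts, which also mimic methylation.
7. Label failed mixed D-loop sites "likely misincorporation at modified uridine". Avoid "modified cytosine", and treat acp3U as unconfirmed without independent evidence.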